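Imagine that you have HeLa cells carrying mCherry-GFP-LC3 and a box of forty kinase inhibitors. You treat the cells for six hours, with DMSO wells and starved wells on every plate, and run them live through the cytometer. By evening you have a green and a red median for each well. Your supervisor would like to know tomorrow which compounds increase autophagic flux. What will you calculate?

A quick ranking by green over red could label real inducers inactive. Acid quenches GFP, but lysosomes also digest mCherry, and by six hours red may have dropped nearly as far. Division erases that shared drop.

So keep the colours apart. Give the same treatments to cells expressing mCherry-GFP without LC3. For each colour, take treated over DMSO in your reporter, divide by treated over DMSO in that control, and subtract the result from one. Green scores autolysosome formation, and red scores degradation. Findings vary between labs, so check whether red falls in your own starved wells.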